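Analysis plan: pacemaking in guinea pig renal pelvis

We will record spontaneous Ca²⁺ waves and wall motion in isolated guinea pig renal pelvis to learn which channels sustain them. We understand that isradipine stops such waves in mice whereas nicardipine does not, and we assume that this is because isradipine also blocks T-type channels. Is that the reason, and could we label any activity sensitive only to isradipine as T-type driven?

A quick report of "T-type driven waves" would present a hypothesis as a finding. The drug difference itself is real in isolated mouse pelvis. At 1 µM, isradipine eliminates detectable waves, and nicardipine leaves their frequency and propagation largely as they were. T-type block by isradipine is a plausible part of the explanation, but so is reliance on Cav1.3 rather than Cav1.2, and nicardipine could simply be blocking L-type channels less completely. Our experiment will not separate these possibilities, and it must first establish whether guinea pig tissue shows the difference at all.

Groups. Separate preparations will receive isradipine, nicardipine, the T-type blocker TTA-A2 or vehicle. Each outcome will be expressed relative to that preparation's baseline and compared with the change in vehicle.

Contractions. Concentrations will rise tenfold from 1 nM to 10 µM. At each, a ten-minute wait will precede a five-minute recording.

Waves. Ten baseline minutes will be followed by twenty minutes at 1 µM, with frequency and propagation as outcomes. Wall motion will be scored independently, because loss of visible waves in isradipine can leave irregular contractions behind.

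Secondary comparison. In the mouse, TTA-A2 reduces wave frequency and travel at 1 µM and halts contractions at 10 µM. A similar response here would count as evidence of a T-type contribution. It would not identify isradipine's target, since two drugs can inhibit the same rhythm through different channels.

Primary comparison. The conclusion will rest on isradipine versus nicardipine. If both suppress activity in the submicromolar range, we will report support for L-type dependence. If only isradipine does, we will use the label "isradipine-sensitive, nicardipine-resistant" and withhold a channel assignment, whatever TTA-A2 does.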